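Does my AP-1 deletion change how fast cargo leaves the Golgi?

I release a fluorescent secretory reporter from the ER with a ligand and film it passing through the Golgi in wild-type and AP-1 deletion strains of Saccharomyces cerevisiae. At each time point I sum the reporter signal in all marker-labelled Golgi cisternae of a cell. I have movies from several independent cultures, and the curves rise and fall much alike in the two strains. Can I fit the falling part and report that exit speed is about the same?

Yes, provided the fits bear out what you see.

There is a setting in which such curves mislead. In mammalian cells such as HeLa, loss of AP-1 or BIG1/2 can leave cargo draining from the Golgi in apparently unsorted tubules that depend on microtubules. The signal falls on schedule although sorting has failed, so exit has to be measured with and without nocodazole and the carriers inspected.

You are working in budding yeast, however. Its secretory vesicles travel along actin cables, and secretion does not need microtubules. That escape route is not there to hide a delay, and a nocodazole arm would mainly disturb mitosis. The ordinary analysis is the right one.

1. Subtract background and correct for bleaching, using cells imaged with the same settings.
2. Redraw the Golgi mask in every frame, since cisternae move and mature. Cover the full depth of the cell so that cisternae do not drift out of the measurement.
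3. Compare the rising phases. Cargo that arrives late keeps topping up the Golgi and can make exit look slow.
4. Starting at each cell's peak, fit F(t) = A·exp(−t/τ) + C. Here τ is the exit time constant, A is the signal that leaves and C is the plateau. Check the residuals, and give the fraction retained for any cell that shows no decline.
5. Summarize τ for each culture and calculate τ(deletion)/τ(wild type), with a confidence interval based on the independent cultures. Compare the plateaus too.

If the ratio is near one and its interval is narrow enough to exclude a delay you would care about, report that the deletion leaves this reporter's bulk exit speed unchanged. Keep the claim to that, because you have not measured where the reporter goes next or how other cargoes behave.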